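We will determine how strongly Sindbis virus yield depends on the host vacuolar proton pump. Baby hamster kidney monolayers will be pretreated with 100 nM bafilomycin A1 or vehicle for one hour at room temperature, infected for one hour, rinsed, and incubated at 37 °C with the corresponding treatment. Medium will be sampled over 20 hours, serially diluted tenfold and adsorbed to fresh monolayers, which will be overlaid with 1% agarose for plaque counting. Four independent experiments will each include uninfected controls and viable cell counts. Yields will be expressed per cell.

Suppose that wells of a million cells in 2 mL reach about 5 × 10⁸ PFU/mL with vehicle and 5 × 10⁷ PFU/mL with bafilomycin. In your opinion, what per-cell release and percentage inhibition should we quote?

Your calculation rests on the plaque assay, so it is worth checking that your samples suit it. The method was developed for lytic viruses on susceptible monolayers, and it assumes that one infectious unit makes one visible plaque and that nothing else in the sample interferes. Sindbis on BHK cells fits that description well.

The unusual ingredient is bafilomycin, which travels with the treated samples and could inhibit entry in the assay cells. However, counting plaques from 5 × 10⁷ PFU/mL requires a dilution of about 10⁵ to 10⁶. That reduces 100 nM to 1 pM or less, roughly a thousandfold below the nanomolar concentrations that affect acidification. Carry-over will not explain your difference.

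Bafilomycin might also increase the proportion of noninfectious particles, for example by disturbing glycoprotein maturation. To account for the whole drop, the particle-to-PFU ratio would have to rise tenfold. A smaller contribution is plausible, but even a large one would leave your answer intact, because you are measuring infectious yield. It would matter only if you claimed that total particle release fell by the same amount.

With vehicle, 5 × 10⁸ PFU/mL in 2 mL gives 10⁹ PFU from a million cells, and with bafilomycin the total is 10⁸ PFU. I would quote about 1,000 PFU per cell with vehicle and 100 PFU per cell with bafilomycin, which is 90% inhibition of infectious yield, or a tenfold reduction. State the harvest time and report your viable counts alongside. Since the drug is present throughout, the figure describes its overall effect on the infection, including entry and later steps.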